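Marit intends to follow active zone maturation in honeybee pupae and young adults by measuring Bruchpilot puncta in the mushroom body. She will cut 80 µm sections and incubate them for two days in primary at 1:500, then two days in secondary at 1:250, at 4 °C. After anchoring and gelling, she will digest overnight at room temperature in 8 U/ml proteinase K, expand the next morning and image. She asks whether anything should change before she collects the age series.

Marit should leave four days free between digestion and expansion. Sections generally come out dimmer after expansion, so faint puncta could be missed. Although the protease might seem to rule out further labelling, informal experience is that repeating both antibody incubations afterwards improves the signal. She should retain her first staining, since the later one is not known to suffice alone, and give the digested gels the same two incubations again.

Whether Bruchpilot in particular benefits is unsettled, so she should start with one brain. She needs a gel stained once, one given extra secondary only, and one given both antibodies again. A fourth receives secondary in both rounds but never primary, to expose nonspecific binding. She should image at identical settings and depth and correct for each gel's expansion, because greater swelling dilutes the label.

If full restaining brightens the puncta most and the control stays dark, she should use it at every age. If secondary alone matches it, she can omit the second primary. If specific signal does not improve, she should follow her original plan.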